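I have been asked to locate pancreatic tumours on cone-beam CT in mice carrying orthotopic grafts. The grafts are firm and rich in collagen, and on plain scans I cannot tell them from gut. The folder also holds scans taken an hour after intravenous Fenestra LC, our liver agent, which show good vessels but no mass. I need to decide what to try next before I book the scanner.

A scan records where iodine is at that moment, and at one hour much is still circulating. Fibrotic, poorly perfused tissue may yet collect it slowly. Spontaneous KPC pancreatic tumours do, developing patches as bright as liver by 24 hours and remaining visible at six days. I will therefore rescan a day after injection and look for a mottled mass, with liver as my high reference and kidney as my low one. The evidence is thin and may not extend to grafts, so I will also scan excised tumours beside those organs.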